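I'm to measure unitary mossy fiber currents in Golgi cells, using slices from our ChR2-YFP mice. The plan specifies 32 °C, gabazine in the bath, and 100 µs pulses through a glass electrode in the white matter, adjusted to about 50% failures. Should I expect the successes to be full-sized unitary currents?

Inhibitory contamination is the obvious worry, but gabazine takes care of that.

What gives me pause is using a marginal stimulus to measure a whole response. If it acts on the release site itself, it may produce only partial output. Threshold flashes on ChR2 terminals can yield late events around 40% of unitary size, probably through slow depolarization. Findings vary among labs, so with light I would check each recruitment curve and use its plateau.

But my pulses are electrical, and the opsin has no role in them. The axon either fails to fire or sends a fully formed spike into a resting terminal. I therefore expect ordinary unitary currents, on the order of 100 pA. I'll use the 50% criterion as written, apply the usual single-fiber criteria and average the successes.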